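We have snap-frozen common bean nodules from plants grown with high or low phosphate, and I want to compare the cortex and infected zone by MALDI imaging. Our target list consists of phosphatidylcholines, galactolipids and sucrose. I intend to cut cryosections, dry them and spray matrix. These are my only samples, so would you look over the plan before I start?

A hasty answer would send your nodules into formalin and paraffin, and the resulting maps would be missing the very molecules you want. The aqueous baths remove sucrose, while ethanol and xylene extract lipids.

That preparation is the default when imaging N-glycans released enzymatically from plant proteins. There, unfixed sections can fail, probably because glycoproteins wash off or stay inaccessible, and slides are dried straight from acidic retrieval buffer to suit PNGase H+. Even for that purpose, evidence is sparse and labs report mixed outcomes.

Your targets are lipids and a free sugar. They need no enzymatic release or preparatory washes, so the problem does not arise. Go ahead as planned.

Keep the nodules frozen while cutting, and thaw-mount both phosphate groups on the same conductive slide. Dry promptly, apply a matrix suited to your targets and image at about 50 µm to separate the zones. Check on a first section that the expected ions follow the anatomy and have not spread beyond the tissue, then run the remainder.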